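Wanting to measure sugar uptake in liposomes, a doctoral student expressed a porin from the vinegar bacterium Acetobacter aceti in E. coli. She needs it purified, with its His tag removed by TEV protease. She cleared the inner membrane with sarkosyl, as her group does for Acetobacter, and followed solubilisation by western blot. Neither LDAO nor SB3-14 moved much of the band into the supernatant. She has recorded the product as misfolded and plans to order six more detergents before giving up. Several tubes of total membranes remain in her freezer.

Those frozen membranes are worth more than the new detergents. Her blot shows only that the porin is insoluble after sarkosyl. That treatment can prevent extraction of a foreign porin from E. coli even when it is harmless in the source species, so a wider screen on the same pellet may fail for the same reason.

She should first set up four small extractions: 1% SB3-14 and 5% Elugent, each on untreated and on sarkosyl-washed membranes. She should blot the same proportion of every soluble and insoluble fraction, not forgetting the sarkosyl wash. She also needs a trial digest in each detergent, because SB3-14 can abolish TEV activity.

The pilot is essential, as the evidence is qualitative, comes from one protein and identifies no safe sarkosyl concentration. If a washed sample extracts well, she can keep the wash.

If untreated membranes and Elugent perform best, she should homogenise the rest in 20 mM Tris-HCl pH 8.0 with 150 mM NaCl, 5% (v/v) Elugent and EDTA-free protease inhibitors. After overnight rotation at 4 °C, a one-hour spin at 100,000 × g clears the extract. The supernatant is diluted to 1.25% Elugent and cycled through nickel resin for another night at 4 °C. The resin is washed in buffer with 0.25% Elugent and 30 mM imidazole, and raising the imidazole to 250 mM releases the porin.

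Next she should digest with His-tagged TEV overnight at room temperature during dialysis to 10 mM imidazole, reapply the sample to nickel and keep what runs through. Gel filtration then replaces the Elugent mixture with a defined detergent, such as 0.45% (w/v) C8E4, provided it suits her reconstitution. Together these columns take over the job of removing inner membrane proteins.

Only then should she judge folding, by checking oligomer size on the column and comparing boiled and unheated samples on a gel.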